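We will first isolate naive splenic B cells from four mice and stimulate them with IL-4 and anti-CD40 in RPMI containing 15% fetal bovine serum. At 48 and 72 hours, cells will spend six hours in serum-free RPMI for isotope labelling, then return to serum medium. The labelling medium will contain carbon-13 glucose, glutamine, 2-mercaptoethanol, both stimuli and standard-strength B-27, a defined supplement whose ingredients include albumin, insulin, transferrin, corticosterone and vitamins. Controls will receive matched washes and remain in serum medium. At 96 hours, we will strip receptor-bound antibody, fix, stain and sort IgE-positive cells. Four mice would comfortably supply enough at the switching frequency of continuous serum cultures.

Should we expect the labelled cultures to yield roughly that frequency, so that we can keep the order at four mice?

Switching to IgE depends on sustained IL-4 and CD40 signalling and on several rounds of division, so the first concern is whether leaving serum interrupts either. Both stimuli remain present, as do glucose, glutamine and the 2-mercaptoethanol that mouse B cells need, while B-27 supplies albumin, insulin and transferrin. The two windows total twelve of 96 hours. Even a complete pause would cost only about one division, and in such a supportive medium the delay should be much smaller. Carbon-13 glucose is metabolized essentially like ordinary glucose, and your controls share the losses from washing.

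B-27 is not inert, though. Corticosterone enters cells and changes transcription within hours, and its effects can outlast a wash. Glucocorticoids can kill resting lymphocytes, but yours will have had two days of strong survival signals before their first exposure. In B cells receiving IL-4, glucocorticoids also tend to favour IgE. Any lingering effect is therefore more likely to raise your frequency than to leave you short of cells.

The vitamin A in standard B-27 could pull the other way, since retinoic acid restrains IgE switching. However, it is supplied as a precursor that needs conversion, and 15% serum already exposes the cells to retinol throughout culture. Two brief exchanges give little reason to expect strong new suppression.

Finally, secreted IgE can accumulate on CD23 and make unswitched cells look positive, and changing the medium could alter that coating. Your matched washes and stripping step deal with this, so the sorted cells should be ones that make their own IgE. They will also have had eighteen hours back in serum before collection.

Yes, roughly the usual frequency is a reasonable planning assumption. I am fairly confident that these short, well-supplemented intervals will not cause a drop large enough to use up a comfortable margin. Keep the order at four mice and go ahead as planned.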